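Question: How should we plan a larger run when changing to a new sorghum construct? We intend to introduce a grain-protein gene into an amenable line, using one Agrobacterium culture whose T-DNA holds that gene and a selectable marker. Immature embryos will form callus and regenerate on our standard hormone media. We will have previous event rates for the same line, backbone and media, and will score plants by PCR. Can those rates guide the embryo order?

The usual approach is to plan from previous transformation rates, and its flaw appears when the vector is given a different job. In particular, a morphogene vector that works alone can fail as the helper for a trait delivered by a second culture. Limited evidence shows this for Axig1:Wus2 in RTx430 sorghum. In that arrangement, you would start with the working PLTP helper pGL190, or compare yours against it before scaling up.

Your run has one culture, and regeneration comes from the hormone media. There is no morphogene helper to validate, and the earlier rates describe the same process that you are about to use.

Divide the number of independent events you need by your previous independent events per embryo, and allow for the batch variation in your records. Include your normal controls, confirm gene and marker by PCR, and avoid counting clones from one callus as separate events. If recovery is poor, look at delivery, selection, embryo quality and the new gene. Order the embryos on your existing rates and go ahead with the standard protocol.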